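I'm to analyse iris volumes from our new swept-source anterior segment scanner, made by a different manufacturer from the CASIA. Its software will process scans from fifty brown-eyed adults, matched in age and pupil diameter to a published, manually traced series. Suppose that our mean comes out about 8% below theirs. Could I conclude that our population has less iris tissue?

Different pupil sizes would be everyone's first objection, but we're matching those.

I'm more bothered that a program would set the limits in one group and a person in the other. Where an edge fades out, software may stop early while a reader follows the anatomy, creating a difference between identical objects.

Our beam also has to pass through iris pigment, which is probably what hides the root on the CASIA SS-1000. If our software behaves similarly, I could report a population difference that belongs to the method.

So no, I couldn't conclude that yet. On the SS-1000, automatic outlines miss the root and pupil margin and lose 3-3.5 µL, or 7-10%, despite clear images. For our machine that is only a suspicion. I'll correct all slices in a subset, out to the ciliary body junction, pupil margin and posterior pigment epithelium, and have them checked. The paired differences will give our own offset, and I'll interpret only the gap that survives it.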